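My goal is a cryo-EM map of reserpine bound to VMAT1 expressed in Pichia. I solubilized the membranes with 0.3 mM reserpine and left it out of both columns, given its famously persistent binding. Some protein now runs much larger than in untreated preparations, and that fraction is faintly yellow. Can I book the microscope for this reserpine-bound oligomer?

Book it, but give the purified material excess reserpine first: try 100 µM on ice for two hours. Your pocket may currently be empty despite reserpine's reputation. A proton gradient speeds its binding, but purified protein can bind without one.

The yellow color suggests a host complex, perhaps cytochrome c oxidase. Run a gel and search peptide spectra against Pichia proteins, since larger size establishes neither an oligomer nor bound drug.

Labs report mixed outcomes, and VMAT1 may behave differently, so image both redosed and original samples and compare their pockets.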